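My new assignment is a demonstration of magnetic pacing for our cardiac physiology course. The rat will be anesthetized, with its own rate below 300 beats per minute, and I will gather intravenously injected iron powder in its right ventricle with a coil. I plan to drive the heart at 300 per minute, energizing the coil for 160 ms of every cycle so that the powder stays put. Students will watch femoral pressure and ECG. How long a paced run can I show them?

I need to reverse my timing, so that each square pulse lasts 40 ms and the field is completely off for 160 ms. At this rate in rats, the 40 ms gaps I had planned would leave roughly a tenth of the captured beats at best, with enough powder still in the ventricle. Adding a steady current a quarter as large as the pulse is similarly damaging.

So steady current is for gathering only. Before class I will verify that the current falls to zero and that our core has low coercivity. The students should count synchronized beats on the pressure trace, as the coil will distort the ECG.

Could a compromise gap buy more time? That remains open. In rehearsal I could try one, then go to the short pulses on the same dose. A gain in capture would rule the compromise out. No pacing with either would send me to check dose, coil placement and field. Any other outcome would need separate, freshly dosed rats, since the second setting suffers from fading.

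For the class I will use short pulses, let some powder escape, and plan around a run of 4–20 seconds.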